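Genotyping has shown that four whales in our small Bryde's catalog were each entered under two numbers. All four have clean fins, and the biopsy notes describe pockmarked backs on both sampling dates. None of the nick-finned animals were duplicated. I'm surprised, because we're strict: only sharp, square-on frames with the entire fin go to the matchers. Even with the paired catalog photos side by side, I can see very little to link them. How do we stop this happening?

Start matching on the back and flank, including angled views. These whales' identifying marks are probably the pockmarks, most likely cookiecutter shark scars. These pits can be faint square-on yet clear obliquely, probably through shading, so your rule may be rejecting your best evidence.

1. Pull every uncropped frame for the four pairs, especially angled rejects. If scars link them, the problem is selection or cropping. If the backs were never captured, it's field framing.
2. Shoot through the whole surfacing, approaching and departing too, and keep left and right body images at each available angle.
3. Grade body views on focus and contrast alone, so a sharp flank passes even when oblique or missing the fin. Keep the square-on rule for fin outlines.
4. Require a scar comparison by two people before any clean-finned whale gets a new number. Look for several scars in the same arrangement, since new bites accumulate and old ones may fade.
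5. Merge the four pairs, keeping the old numbers as aliases, then recheck all other clean-finned entries, particularly those never biopsied.

The gain is uncertain, so give the four pairs, mixed with other whales, to someone who doesn't know the answers, first without oblique frames, then with them. If good body photographs still can't link them, treat clean-finned animals as unmarked unless genotyped, and correct abundance for the unmarked proportion. Either way, rerun any estimates that included the duplicates, as they're probably too high, using consistent quality criteria regardless of markings.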